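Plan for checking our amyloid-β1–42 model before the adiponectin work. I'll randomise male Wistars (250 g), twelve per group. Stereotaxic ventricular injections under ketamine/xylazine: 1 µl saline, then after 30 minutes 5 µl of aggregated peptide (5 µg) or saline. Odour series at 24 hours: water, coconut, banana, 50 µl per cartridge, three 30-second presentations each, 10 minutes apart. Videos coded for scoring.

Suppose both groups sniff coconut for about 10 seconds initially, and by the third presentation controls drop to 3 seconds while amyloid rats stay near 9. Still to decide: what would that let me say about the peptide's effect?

Testing comes only 24 hours after ketamine/xylazine and a ventricular injection, so the rats could still be sore or subdued. To explain this result, though, recovery would have to affect the groups differently, and both get the same anaesthetic, needle track and 6 µl total volume. The pattern also argues against it. Groggy rats should sniff less from the start, yet both groups begin at 10 seconds, and the operated controls habituate well. Surgery doesn't account for the gap.

Controls fall by about 70% and amyloid rats by about 10%. Equal initial sniffing suggests that both can detect the odour and are willing and able to investigate it. Provided the group × presentation interaction holds up in a repeated-measures analysis, I can say that aggregated peptide impairs odour habituation at 24 hours, consistent with a deficit in short-term, non-associative olfactory memory. I'll report the water and banana trials alongside to show baseline interest and the response to a new odour, and use the coconut decline as the endpoint for the adiponectin work.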